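How much does a narrow interval guarantee? A program estimating migration between well-mixed populations can report a precise rate, then contradict it when restarted with another random seed. The data probably fit several histories, of which each run explores one. Precision measured inside any one setup omits the differences between setups.

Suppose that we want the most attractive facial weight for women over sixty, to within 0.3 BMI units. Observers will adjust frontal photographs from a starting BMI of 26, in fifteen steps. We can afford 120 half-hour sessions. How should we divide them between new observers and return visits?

Either allocation is like lengthening one computer run, with the display fixed as the seed was. We could reach our target precision and still be far from another display's answer. Unlike the program, though, our experiment needs more than a restart, because new observers would see the same format.

Young men's faces are preferred about 1.4 units heavier in two-view 3D than in photographs, while changing observers does little. That unexplained offset may differ for older women, so spend the sessions as follows.

1. Prepare matched photographs and 3D front and half-profile views.
2. Book sixty observers for one session per format, in random order.
3. Estimate the mean paired difference and its interval.
4. Report separate optima unless the formats demonstrably agree within 0.3 units.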